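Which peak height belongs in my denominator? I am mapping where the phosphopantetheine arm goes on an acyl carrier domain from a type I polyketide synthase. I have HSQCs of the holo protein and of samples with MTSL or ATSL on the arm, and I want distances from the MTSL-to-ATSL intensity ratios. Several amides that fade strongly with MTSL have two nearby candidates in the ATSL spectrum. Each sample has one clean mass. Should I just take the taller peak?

Intensity ratios report distance only when both samples populate the same conformations. Your paired peaks suggest that ATSL restricts the arm to two long-lived states, which mass spectrometry cannot distinguish. Either peak holds only part of the signal, so expect a ratio roughly twice too large and an overestimated distance. Surface docking is the likely cause, though it is unproven and the evidence is sparse. Missing ZZ-exchange cross-peaks would not exclude very slow exchange.

Set that reference aside and make one from your MTSL tube, changing the label by only a hydrogen atom.

1. Complete the paramagnetic experiments, including amide proton R₂.
2. Add ascorbic acid in fivefold excess from a 200 mM stock, and allow two hours at 25 °C. Do not substitute DTT or TCEP, which release the label.
3. Verify the pH and wait until the returning peaks stop growing.
4. Confirm against holo that each amide gives one peak with little displacement.
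5. Repeat the experiments. The reduced intensities are your denominators, and Γ₂ is R₂(paramagnetic) − R₂(reduced).

Read fully bleached peaks only as transient approach within roughly 10 Å.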